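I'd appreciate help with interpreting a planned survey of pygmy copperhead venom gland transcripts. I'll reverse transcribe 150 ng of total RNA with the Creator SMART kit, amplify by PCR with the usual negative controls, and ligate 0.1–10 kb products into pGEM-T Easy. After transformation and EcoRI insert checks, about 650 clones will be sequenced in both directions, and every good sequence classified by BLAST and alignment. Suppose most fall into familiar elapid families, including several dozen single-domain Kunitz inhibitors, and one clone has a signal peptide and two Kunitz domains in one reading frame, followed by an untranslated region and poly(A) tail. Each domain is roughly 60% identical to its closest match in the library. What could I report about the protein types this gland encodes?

Your unusual clone is worth tracing from RNA to plasmid, because abundant single-domain Kunitz messages offer material for an artificial fusion. Reverse transcriptase could switch templates, or an unfinished PCR strand could prime on a relative. Either event, however, would produce domains nearly identical to their parents, which should usually appear among your several dozen Kunitz clones. At only 60% identity, you would need two unsampled parents joined neatly in frame. Copying errors could not approach that divergence.

Ligation could also join two inserts, but that would normally leave adaptor sequence, an internal poly(A) tract or a second signal peptide. One signal peptide, a continuous reading frame and a normal tail argue strongly against it. Cloning and sequencing offer no plausible way to create two such divergent domains.

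What gets left behind matters more for the counts. PCR and cloning favour short inserts, and 650 clones will miss many rare messages. A single copy of a longer transcript is therefore unsurprising, clone frequencies only roughly reflect expression, and missing families may still be present.

You could report that the gland expresses the familiar elapid families, including single-domain Kunitz inhibitors, plus a distinct transcript encoding a putative secreted protein with two tandem Kunitz domains. State that it rests on one clone, and give the divergence and intact architecture as your grounds for accepting it. RT-PCR across the domain junction from the original RNA would be easy confirmation, while presence in venom and inhibitory activity would need protein evidence.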